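Dear colleague,

Offer a faint pheromone to fly larvae, and those expressing an inactive tetanus toxin may score between normal animals and those whose neurons the real toxin has silenced. Indirect toxicity is suspected. Anyone who calls them normal underestimates the full deficit.

Or put washed red cells in plain buffer, and some burst. Added protein probably shields them, so a weakly destructive protein can look no worse than the buffer. In both cases, the chosen zero already contains something like the effect being sought.

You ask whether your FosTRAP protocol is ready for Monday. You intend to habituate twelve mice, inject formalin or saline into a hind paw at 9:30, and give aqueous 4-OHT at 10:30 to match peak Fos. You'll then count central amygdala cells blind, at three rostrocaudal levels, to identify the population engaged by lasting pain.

I would change one thing. Your saline mice are your zero, and like those larvae and buffer wells, they aren't undisturbed. The grip and the needle activate the central amygdala, leaving CreER that your 10:30 dose will probably catch. You would see a weak contrast and count procedure-responsive cells as pain cells. Swapping control solutions, as one can with red cells, won't help while the needle remains.

Move the 4-OHT to 14:30. A two-hour wait still leaves saline labeling raised, whereas five hours brings it near baseline and preserves formalin labeling. This comes from preliminary work, so use Monday to begin a pilot of both delays, adding mice that get only 4-OHT. Commit the main cohort to the delay where saline looks like those mice and formalin plainly doesn't.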